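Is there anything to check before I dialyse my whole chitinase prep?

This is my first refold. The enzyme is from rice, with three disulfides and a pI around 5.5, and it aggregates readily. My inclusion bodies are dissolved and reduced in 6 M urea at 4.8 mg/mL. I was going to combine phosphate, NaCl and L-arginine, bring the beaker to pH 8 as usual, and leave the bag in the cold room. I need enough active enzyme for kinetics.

Change when you use the pH meter. Assuming your bottle is the free base (the hydrochloride behaves differently), arginine will drive dilute pH 8 phosphate up to about 10–10.5. This can be part of why it suppresses aggregation, and neutralising it may bring the precipitate back. The case for this is only qualitative, so run a pilot before risking the prep.

Start with 20 mM phosphate and 50 mM NaCl at pH 8.0. Only then dissolve 8.71 g of arginine free base per litre. **Note the pH at cold-room temperature and leave it alone.** Draw off two portions and titrate them with HCl, one to 9 and one to 8. With enough protein, add a carbonate bath without arginine, matched to the uncorrected pH, to see whether alkali suffices.

Next, step the urea down on ice with stirring. Into 0.5 mL of protein, drip 0.5 mL of buffer with 2 M urea, followed by 1 mL and then 2 mL with 1 M urea. Follow with 2 mL of urea-free buffer containing 0.2 M arginine. You now have 0.4 mg/mL, below the 0.5 mg/mL ceiling.

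Divide this among small bags, one per bath. Allow roughly 16 hours in the cold, renew each buffer, and allow another 6–12 hours.

Read the cloudiness at 340 nm, spin, and determine soluble protein and specific activity, using the same assay pH throughout. A non-reducing gel will reveal disulfide-linked oligomers. Go with the highest total activity, because solubility does not prove correct folding. Once the enzyme has folded, confirm that a little survives in your storage buffer before exchanging it all.

High pH promotes deamidation, disulfide damage and carbamylation, so make the urea fresh, don't extend the dialysis, and avoid this route if your enzyme is alkali-sensitive. Glutathione needs its own test, since good early recovery may not last.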